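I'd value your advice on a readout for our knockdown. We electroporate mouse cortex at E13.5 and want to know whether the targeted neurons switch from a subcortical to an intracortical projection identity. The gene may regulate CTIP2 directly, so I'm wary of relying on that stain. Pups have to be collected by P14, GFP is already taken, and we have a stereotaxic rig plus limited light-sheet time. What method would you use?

I would use dual retrograde tracing at P5, which tests where the neurons project independently of CTIP2. Saturate the corpus callosum itself, since cortical injections reach only some callosal axons. At this age intracortical neurons broadly have an axon there, including many that later prune it, while subcortical ones almost never do.

For somatosensory cortex, inject 0.5% CTB-647 opposite the electroporation, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral, slowly spreading about 460 nL per site over depths of 1.05 to 1.35 mm. Put roughly 100 to 200 nL of 0.5 to 1% CTB-555 into the ipsilateral cerebral peduncle or pons. Perfuse at P10, section, and image by confocal. Practice the coordinates with dye in age-matched pups first.

Score the fraction of GFP cells carrying each tracer, blind and by layer, against a scrambled control, aiming for five or six pups per group from at least three litters. A switch predicts less peduncle labeling together with more callosal labeling, whereas loss alone could mean failed axon growth. Report cells with neither tracer separately, since both routes can miss neurons. Verify each injection site, and confirm that most GFP-negative upper-layer neurons carry the callosal tracer.

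E13.5 also targets corticothalamic neurons, so inject thalamus in a separate group if many GFP cells lie in layer 6. Callosal tracing may miss purely ipsilateral projections, so follow the GFP axons as well. Save the light sheet for a few cleared brains, where it is best at revealing unexpected routes.

If the injections prove unreliable, compare GFP axon signal in the callosum and peduncle, normalized to electroporated cell number. SATB2 staining adds supporting evidence, and rescue with a knockdown-resistant construct establishes specificity.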